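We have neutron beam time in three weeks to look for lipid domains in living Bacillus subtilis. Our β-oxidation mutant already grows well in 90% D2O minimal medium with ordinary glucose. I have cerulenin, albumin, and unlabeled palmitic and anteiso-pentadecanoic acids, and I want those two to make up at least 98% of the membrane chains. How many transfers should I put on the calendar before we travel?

Most people would schedule two 1:20 transfers, since these dilute the original chains 400-fold. That is a best case, because it counts nothing the cells make after the drug goes in. Clearance and adaptation can take five to eight transfers, so leave room for eight. The evidence for that range is thin, and your own measurements must set the endpoint.

First titrate your cerulenin, starting near 50 µg/mL, to find a dose that stops growth unless fatty acids are present. Add it fresh just before each inoculation, with 8 mg/L of each fatty acid and 10 g/L fatty-acid-free albumin. Transfer at an OD600 of 0.8–1.0. Always include a drug-treated flask without fatty acids, since growth there exposes a failed block.

Even if that flask stays clear, run GC/MS on methyl esters from every transfer. Watch the iso-branched chains and anteiso-17:0. In your medium, chains made by the cells are partly deuterated, so they give broader, earlier peaks with distinct spectra. Continue until they total under 2%, and confirm this on the harvested cells.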